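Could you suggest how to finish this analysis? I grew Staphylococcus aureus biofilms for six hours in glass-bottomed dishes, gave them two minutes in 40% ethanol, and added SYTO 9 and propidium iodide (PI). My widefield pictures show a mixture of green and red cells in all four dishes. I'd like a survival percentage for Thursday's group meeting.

Calling every green cell alive could overstate survival. Damaged cells that have apparently lost their nucleic acids give PI nothing to bind, yet keep a SYTO 9 rim that PI cannot displace. Your microscope shows them as solid green dots.

For Thursday, label green "survival at most" and red "damage at least", provided extracellular PI staining is minor. Then examine treated, untreated and killed cells by structured illumination, since findings vary between laboratories. Divide filled green, PI-negative cells by all cells, including hollow rings, and support that intact fraction with colony counts.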